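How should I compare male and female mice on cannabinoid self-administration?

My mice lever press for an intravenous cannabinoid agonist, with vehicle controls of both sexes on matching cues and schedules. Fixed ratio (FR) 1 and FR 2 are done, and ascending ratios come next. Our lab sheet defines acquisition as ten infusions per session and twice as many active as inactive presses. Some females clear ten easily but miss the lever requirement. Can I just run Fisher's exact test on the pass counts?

Wait until those females have tried the ascending ratios. When drug is cheap, a mouse can get all it wants by working both levers, and it may become selective only as the cost climbs. Removing such mice biases your test against whichever sex sorts out the levers later.

First replace the ten-infusion rule, since vehicle alone might sustain that many. For each sex and rolling three-session block, calculate the upper 95% confidence limit of vehicle infusions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

Any mouse with a patent catheter that averages above this limit moves on, even without a lever preference. If it achieves 2:1 during a stretch of escalation you specify beforehand, score it as a late acquirer and keep its demand data. Intake drops as ratios rise, so the infusion requirement no longer applies there. Low takers and mice that never discriminate are non-acquirers.

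Then compare the sexes at FR 1, at FR 2, and including late acquirers. This rests on sparse rat evidence, so score your vehicle mice too as a check on false positives.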